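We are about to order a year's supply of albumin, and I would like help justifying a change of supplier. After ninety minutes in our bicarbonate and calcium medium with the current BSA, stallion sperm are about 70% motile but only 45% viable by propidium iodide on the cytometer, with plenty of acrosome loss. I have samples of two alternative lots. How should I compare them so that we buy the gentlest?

Hold the order, because your BSA may be fine. Swimming sperm have intact membranes, so viability 25 points below motility suggests miscounting. In capacitating medium, motile sperm clump and get excluded, leaving excess dead and reacted cells. A lot that suppressed motility could win your comparison.

Test all three lots on split ejaculates, keeping staining steps dark and at room temperature.

1. Record total motility.
2. Give one million sperm in 1 mL of Dulbecco's PBS 1 µL of fixable red viability dye for 30 minutes.
3. Fix with 145 µL of 16% paraformaldehyde, and chill for under six hours.
4. Wash with calcium- and magnesium-free PBS plus 2 mg/mL BSA, disperse for 10 minutes in 200 µL of 1% Triton X-100, and rewash.
5. Add 133 µL of Accumax and FITC-PSA to about 37.5 µg/mL. After 10 minutes, add 200 µL of Accumax and run. Low PSA signal means reacted.

This procedure has had little validation, so trust the ranking only once viability is no more than about four points below motility. Otherwise, inspect for clumps. Buy the lot that best preserves both measures.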